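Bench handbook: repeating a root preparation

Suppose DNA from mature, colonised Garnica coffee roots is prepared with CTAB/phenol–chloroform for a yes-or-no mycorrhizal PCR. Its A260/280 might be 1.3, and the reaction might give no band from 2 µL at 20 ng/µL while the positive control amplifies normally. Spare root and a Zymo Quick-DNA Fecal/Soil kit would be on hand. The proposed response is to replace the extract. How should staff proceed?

1. Confirm the grounds for replacement. Rejecting on ratios alone wastes Zymo kit extracts of these roots, which amplify even at an A260/280 near 1.1. This extract, however, would be a CTAB preparation that has actually failed PCR, so replacing it is sound whatever the cause.
2. Extract 250 mg of ground root with the kit, including the inhibitor-removal filter, because switching to the kit restores the band in mature, colonised Garnica roots.
3. Repeat the usual PCR with the new extract, since the band is the result you need.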